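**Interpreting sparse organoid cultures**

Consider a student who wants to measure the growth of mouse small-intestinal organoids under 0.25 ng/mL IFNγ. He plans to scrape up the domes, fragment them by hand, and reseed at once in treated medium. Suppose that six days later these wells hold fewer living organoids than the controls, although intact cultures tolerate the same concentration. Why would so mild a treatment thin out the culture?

An organoid count depends on how many fragments establish, so a low count need not mean slow growth. IFNγ at an otherwise tolerated level can reduce establishment when applied within five minutes of mechanical passage. The mechanism remains open: transient stem cell vulnerability and greater cytokine access are both possible.

At this concentration in mouse small-intestinal cultures, postponing exposure by 90 minutes prevents the deficit. Immediate exposure belongs in studies of establishment or acute injury. To study growth, the student should reseed in normal medium and treat no sooner than 90 minutes later.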